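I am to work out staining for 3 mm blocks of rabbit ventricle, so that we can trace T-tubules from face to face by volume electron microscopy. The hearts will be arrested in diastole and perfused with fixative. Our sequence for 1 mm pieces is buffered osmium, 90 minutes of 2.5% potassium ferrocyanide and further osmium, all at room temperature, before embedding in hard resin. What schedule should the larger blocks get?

Contraction is the usual fear with heart muscle, but arrest in diastole takes care of that. My real difficulty is that each solution now has three times as far to go, so the faces will be exposed long before the centre is. With a bath that adds stain, I can generally afford to wait. With one that can also take stain away, waiting for the centre may cost me the faces.

The square law says to multiply by nine. That is a fair first estimate for osmium, and it would be tempting to write down 13.5 hours for ferrocyanide too. But in brain, ferrocyanide can remove osmium from the outside inward, and very long baths can disintegrate the block, while short ones leave gradients. If heart behaves similarly, I could lose tubules at either depth and mistake the gaps for a broken network.

I can't borrow a safe limit. Some labs see damage beyond about 12 hours, yet 17–22 hours with more osmium afterwards can suit 2 mm brain blocks, and neither figure is for muscle. Unless I find a validated heart protocol to follow completely, I'll run a pilot. After confirming that osmium has reached the centre, I'll give spare blocks 1.5, 6, 12, 18 or 24 hours of ferrocyanide and finish them identically. In the electron microscope, a pale or crumbling rim will suggest too long, and a low-contrast core too short. I'll adopt the shortest bath that leaves tubules traceable in both places.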